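An input sufficient for one responder can leave another looking incapable of responding. Embryonic neurons grown on stripes of a guidance protein illustrate this. One population avoids the stripes at the usual dose, while another spreads evenly, probably receiving too little signal to stop. At fivefold the dose, it accumulates on them.

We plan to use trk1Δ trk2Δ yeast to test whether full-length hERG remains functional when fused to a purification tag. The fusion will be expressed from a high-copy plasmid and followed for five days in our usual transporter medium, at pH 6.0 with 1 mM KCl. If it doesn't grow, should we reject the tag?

This verdict would rest on one concentration inherited from stronger performers, where falling short of a threshold is indistinguishable from being broken. Potassium stands in for the stripe protein, and hERG for the seemingly indifferent neurons. We could discard a harmless tag.

hERG itself can rescue at about 5–10 mM KCl while failing at 1 mM or less. Other laboratories report mixed outcomes, so verify this before judging any fusion.

1. Pregrow untagged hERG and empty-vector cells in 100 mM KCl, then wash thoroughly.
2. Compare them from 0 to 100 mM at room temperature, including 5, 7.5, 10 and 15 mM.
3. Choose the clearest rescue just below the concentration permitting empty-vector growth.
4. Test the fusion there beside both controls, confirming that all three grow similarly at 100 mM.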